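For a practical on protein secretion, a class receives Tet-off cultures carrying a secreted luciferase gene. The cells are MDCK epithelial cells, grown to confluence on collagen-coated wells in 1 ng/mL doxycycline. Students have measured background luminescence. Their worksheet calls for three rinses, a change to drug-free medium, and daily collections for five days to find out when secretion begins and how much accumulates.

**1. How do the daily readings arise?**

As doxycycline leaves, the Tet-off activator binds its promoter and the cells begin making luciferase. Each reading reflects how many cells remain and how much each has secreted since the previous medium change. Both leftover drug and cell loss could lower it.

**2. When would rinsing be a mistake, and is it one here?**

It is usually a poor choice for weakly attached 293T vector producers grown in about 1 ng/mL and harvested over many days. Refeeding is enough to induce them, while rinsing tends to depress and scatter their totals, probably by disturbing attachment. These wells contain MDCK cells, which form a firmly anchored epithelium that tolerates routine rinses. That risk is absent, and prompt drug removal helps define the starting time.

**3. What should the class do?**

They should follow the worksheet, rinsing three times with warm, drug-free medium, refilling, and calling that time zero. They should then collect and replace the medium daily, plot activity against time, and sum activity per milliliter × collected volume.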